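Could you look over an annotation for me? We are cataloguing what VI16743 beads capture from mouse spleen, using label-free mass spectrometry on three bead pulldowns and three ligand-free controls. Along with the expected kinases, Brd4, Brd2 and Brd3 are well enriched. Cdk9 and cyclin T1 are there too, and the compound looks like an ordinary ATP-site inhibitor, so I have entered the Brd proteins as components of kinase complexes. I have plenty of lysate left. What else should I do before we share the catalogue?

Change all three entries to "putative direct binder, probably through its bromodomains; indirect capture not excluded." Chemically diverse kinase inhibitors, VI16743 among them, enrich this trio, and an inhibitor can occupy a bromodomain pocket without resembling acetyl-lysine.

Finding Cdk9 tells you little, since broad-spectrum beads catch it anyway. Brd2 and Brd3 are more informative, because they lack the C-terminal motif that Brd4 uses to recruit Cdk9-cyclin T. That interaction cannot account for the whole family.

The case for VI16743 rests on enrichment alone, so spend your spare lysate on three separate dose series:

1. Add free VI16743 to check specificity. This cannot establish direct binding, because partners leave with their targets.
2. Add a BET inhibitor that blocks both bromodomains, such as JQ1. One selective for a single domain may look misleadingly weak.
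3. Add a selective Cdk9 inhibitor, and confirm that Cdk9 comes off.

If JQ1 displaces the Brd proteins and they stay when Cdk9 leaves, direct binding is supported. Move a protein to the partner category if its curve tracks Cdk9 in the third series.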